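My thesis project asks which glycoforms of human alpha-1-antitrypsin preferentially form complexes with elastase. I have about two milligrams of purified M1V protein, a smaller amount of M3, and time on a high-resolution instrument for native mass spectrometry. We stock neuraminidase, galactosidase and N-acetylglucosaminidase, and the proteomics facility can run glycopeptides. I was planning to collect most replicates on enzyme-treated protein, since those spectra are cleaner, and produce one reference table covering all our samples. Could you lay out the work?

Plan on separate tables for untreated and digested protein. Monofucosylation favors elastase complexes of sialylated M1V, but neuraminidase removes the entire advantage even though the fucose stays. Untreated references would overpredict the fucosylated form in digests, while digests alone would hide the effect.

1. Split each preparation and desialylate one part. Give both parts the same substoichiometric elastase dose, and compare them wherever both spectra resolve. This comparison matters most. Confirm complete digestion, because one sialic acid (291 Da) is easily mistaken for two fucoses (292 Da).

2. Match peaks that differ only by one fucose (146 Da). Analyze M3 separately. It is just 14 Da lighter than M1V and lacks the fucose effect even with its sialic acids present.

3. Compute R = complex intensity/free inhibitor intensity for each glycoform, followed by F = R(monofucosylated)/R(non-fucosylated), from at least three independent experiments. Use a common reference when F and its uncertainty fit within your assay tolerance around one. Expect that for desialylated M1V, and expect separate references for sialylated M1V. If the digest gives F above one, examine residual sialylation and overlapping adducts.

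4. Treat another aliquot with neuraminidase and galactosidase to distinguish linkages. Antennary fucose protects one galactose, leaving that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da. Trimming the arms also abolishes the M1V advantage, so equal binding here cannot exclude an effect in intact protein.

5. Locate the fucose by glycoproteomics. Expect mostly core fucose at Asn271 (precursor numbering), with antennary fucose and extra branches mainly at the distant Asn107.

In your thesis, describe the mechanism as inferred: core fucose probably repositions outer arms that reach the reactive center loop. Do not present R as an equilibrium constant, and repeat the comparison before extending it to another protein.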